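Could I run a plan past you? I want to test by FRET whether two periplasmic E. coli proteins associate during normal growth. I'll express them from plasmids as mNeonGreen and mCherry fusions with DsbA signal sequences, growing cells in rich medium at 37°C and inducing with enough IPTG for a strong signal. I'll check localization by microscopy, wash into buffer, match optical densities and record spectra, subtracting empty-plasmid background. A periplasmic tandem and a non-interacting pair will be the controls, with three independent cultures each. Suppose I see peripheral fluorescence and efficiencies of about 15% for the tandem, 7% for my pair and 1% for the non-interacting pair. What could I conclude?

Consider what the cells experience after induction. The DsbA signal sends your fusions through the signal recognition particle and Sec translocon, which also handle essential membrane proteins. Fast growth in rich medium at 37°C already loads that machinery, and inducing for brightness is likely to overload it. The expected consequences are envelope stress, slowed growth, altered shape and some lysis or cytoplasmic retention. Matching optical densities hides the growth defect, and a fluorescent rim can persist in sick cells.

Crowding could also produce bystander FRET, but your 1% control makes that an unlikely explanation for 7%, provided its abundance and distribution are similar. However, neither control shows that the cells are healthy, and excess protein can drive a specific but weak association that scarcely occurs at native levels.

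You could conclude that the fusions come into close proximity in overexpressing, probably stressed cells, but not that they associate during normal growth. Titrate IPTG downward while comparing growth curves and morphology with uninduced and empty-plasmid cultures. Minimal medium at about 28°C should ease export and lower background fluorescence. Confirm that the fusions are intact and exported, then repeat near native abundance. An excess over the negative control in normally growing cells would support your claim.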